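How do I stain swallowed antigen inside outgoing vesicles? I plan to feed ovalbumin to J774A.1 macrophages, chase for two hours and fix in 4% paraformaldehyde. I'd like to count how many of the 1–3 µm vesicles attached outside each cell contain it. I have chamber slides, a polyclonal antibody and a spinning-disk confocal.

**Best answer:** You need a flimsy association to hold while you break the sample open. Such steps undo weak contacts while the bulk stays convincingly intact. A small RNA, for instance, can fall off ribosomes during lysis and centrifugation and look free, although the ribosomes look perfect.

Your vesicles can likewise leave their cells during permeabilization, and you would underestimate antigen export. Fixation won't save them, since 0.01% SDS with 0.004% Triton X-100 already dislodges fixed ones.

Use PBS with 0.0015% SDS and 0.0006% Triton, for 8 minutes at room temperature. Wash gently, just once, without pipetting onto the cells, and keep your block, antibodies and later washes detergent-free. Staining can still cost you around half the vesicles, so report "at least this many per cell".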